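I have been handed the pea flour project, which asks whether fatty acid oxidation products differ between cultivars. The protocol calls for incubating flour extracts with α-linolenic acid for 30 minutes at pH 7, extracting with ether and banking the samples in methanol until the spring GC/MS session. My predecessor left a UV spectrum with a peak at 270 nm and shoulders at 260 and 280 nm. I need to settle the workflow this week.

Banking in methanol is routine, but it assumes that nothing in the extract reacts with methanol. That is reasonable for ordinary hydroxy acids, whereas this triene spectrum makes me wonder about an allylic epoxide.

Wouldn't it be gone already? Leukotriene A4 would be, within seconds. But the 15,16-epoxytriene from my substrate can apparently last through half an hour in neutral buffer and an ether workup. By spring, I could have equal amounts of two 9-methoxy-16-hydroxy compounds without ever intending to trap anything, and I might credit them to the peas.

So the storage solvent is my main decision. I will minimize acid, remove water, evaporate without warming and take each extract up in about 1 mL of dry acetonitrile. The samples will go into amber vials with PTFE-lined caps, under argon at −80°C. I will also keep methanol contact short during derivatization.

I don't know that peas make this epoxide, and acetonitrile storage is unproven. I will therefore profile one extract immediately and compare it later with portions held in each solvent. A pair growing only in methanol would point to surviving epoxide.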